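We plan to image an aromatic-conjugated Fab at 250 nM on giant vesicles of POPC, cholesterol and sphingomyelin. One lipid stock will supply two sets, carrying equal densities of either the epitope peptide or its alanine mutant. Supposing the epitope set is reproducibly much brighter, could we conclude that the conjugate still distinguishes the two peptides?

Your vesicles are meant merely to display something, and any large surface can collect molecules through many weak contacts. Even the water-loving dye pyranine releases protons more slowly inside small vesicles, probably because it associates with their walls. Aromatic-conjugated Fabs can bind bare, cholesterol-rich membranes without any epitope, so some of your signal may well come from lipid.

To mislead you, though, that binding would have to favour one set. Yours have identical lipids and equal peptide densities, so attraction to lipid alone cannot explain the difference. It could inflate the absolute brightness, but you aren't asking about that. Run the comparison as planned, and take brighter epitope vesicles to mean that the conjugate distinguishes the peptides.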